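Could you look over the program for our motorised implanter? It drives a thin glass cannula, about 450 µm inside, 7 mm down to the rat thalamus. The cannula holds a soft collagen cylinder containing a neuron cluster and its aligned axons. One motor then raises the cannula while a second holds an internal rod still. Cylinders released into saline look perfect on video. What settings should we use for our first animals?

Add a pause at full depth, and keep the cannula closed until then. Saline offers little resistance, but brain can push into the bore and pack the neurons against the rod before your release program starts.

Make a tear-away cover from thin polyurethane tubing that just clears the glass. Close its end with a bag sealer, trim the seam to 0.5 mm, and make three lengthwise cuts through the seam to vent air and weaken it. Leave tubing to grasp above the skull and free shaft above that.

Load the cylinder, fit the sterile cover, and descend through opened dura. During the pause, lock both motors and lift the cover with forceps until the tip breaks through. Then raise cannula and cover with the rod motionless.

Experience with this is sparse and qualitative, so revalidate it for your instrument. Choose speeds in a gel phantom, checking that the seam holds going down and opens without chipping the glass. Then compare cleared thick slabs from a few immediately collected brains with preimplantation images, and inspect the wider track too.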